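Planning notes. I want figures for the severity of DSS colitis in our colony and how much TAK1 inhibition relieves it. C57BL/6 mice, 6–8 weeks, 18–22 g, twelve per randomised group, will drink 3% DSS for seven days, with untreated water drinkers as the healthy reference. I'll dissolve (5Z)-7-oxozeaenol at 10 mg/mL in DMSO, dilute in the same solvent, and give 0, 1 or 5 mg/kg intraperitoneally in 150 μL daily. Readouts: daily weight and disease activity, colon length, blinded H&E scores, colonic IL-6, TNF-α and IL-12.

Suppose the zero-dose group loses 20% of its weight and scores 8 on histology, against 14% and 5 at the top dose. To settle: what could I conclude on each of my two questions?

Let's start with what goes into a 20 g mouse. The top dose is 0.1 mg of inhibitor, which takes only 10 μL of stock. Because we dilute in the same solvent, we inject 150 μL of neat DMSO. At 1.1 g/mL, that is 165 mg, or roughly 8 g/kg daily. Beside that, a customary vehicle dose is around 1 g/kg or less, and the single intraperitoneal median lethal dose is roughly 10–15 g/kg. We would give over half of that every day for a week to mice dehydrated by diarrhoea.

Could that move our readouts enough to matter? Each injection is about 2 mmol in roughly 12 mL of body water, or around 170 mM before clearance, with far more at the bowel surface. We should expect peritoneal injury, reduced feeding, weight loss and possibly deaths. Our six-point treatment difference is only 1.2 g, which solvent toxicity could easily match. DMSO can also suppress inflammatory signalling and alter drinking, which sets the DSS dose, so we cannot even assume the direction of its effect on histology. The untreated water group cannot separate these effects from DSS.

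On severity, then, 20% and a score of 8 would describe DSS plus toxic DMSO exposure, and would not be our colony's figures. On relief, the solvent is matched, so six percentage points and three histology points would support a benefit of the compound in that combined injury, provided deaths or humane removals had not skewed the groups. We could not take them as the size of its benefit in ordinary colitis. Let's bring the 10 μL of stock to 150 μL with an aqueous vehicle, giving about 7% DMSO, check solubility and add a solubiliser if needed. We should match that vehicle across doses, add a DSS-only group for severity, and record water intake.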